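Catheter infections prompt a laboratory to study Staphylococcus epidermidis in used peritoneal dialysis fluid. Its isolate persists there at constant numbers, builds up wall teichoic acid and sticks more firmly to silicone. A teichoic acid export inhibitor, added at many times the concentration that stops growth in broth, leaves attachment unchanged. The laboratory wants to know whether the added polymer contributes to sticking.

Broth potency does not establish inhibition in a body fluid. In non-dividing S. aureus in serum, the export inhibitor targocil can leave teichoic acid elevated where first-step (TarO) inhibitors prevent the rise. That ranking may not transfer, so compare both steps here, using sublethal tarocin A1 and tunicamycin separately beside the export inhibitor. Extract polymer from equal cell numbers, quantify it on alcian blue-stained native gels, and calculate (inhibitor − broth)/(untreated fluid − broth). Interpret attachment only when this is near zero. Otherwise, change the dose or drug.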